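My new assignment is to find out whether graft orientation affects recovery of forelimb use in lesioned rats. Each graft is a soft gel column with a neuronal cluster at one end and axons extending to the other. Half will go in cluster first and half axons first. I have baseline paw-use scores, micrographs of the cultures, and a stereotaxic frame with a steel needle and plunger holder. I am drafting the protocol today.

Orientation means something only if the two ends remain distinct after surgery. With an open needle, brain may enter during descent and ram the contents together. I could then find no behavioural difference simply because both groups received compacted lumps. Careful release would come too late.

So I will shield the tip. I need thin tubing that barely clears the shaft, heat-closed at one end, with the seal shortened to 0.5 mm and slit lengthwise three times. I will practise in gel until it reliably enters closed and opens with little force.

In surgery, I will load the assigned deep end tipward, add the sterile sheath, incise the dura and go to full depth. Once the needle is rigidly fixed, I will raise the sheath with forceps to tear it, then retract both while a second arm holds the plunger.

Support for this is slight, so both orientations need an immediate postmortem comparison with my micrographs, using thick, stained, cleared slabs. I also need endpoint histology, since perhaps only half will keep full-length axons for a month.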